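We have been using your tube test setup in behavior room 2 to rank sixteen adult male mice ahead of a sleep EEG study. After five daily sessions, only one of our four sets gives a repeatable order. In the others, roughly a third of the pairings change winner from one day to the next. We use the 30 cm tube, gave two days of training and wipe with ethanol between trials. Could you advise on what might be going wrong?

My best bet is that the three unsettled sets lack an established hierarchy, so first check how they are housed. The test works best on cagemates who have lived together for at least two weeks. If yours are recently mixed or drawn from different cages, rank within established cages instead, or allow recently formed groups that time to settle. If singly housed, they may need territorial contact to form ranks. Have each pair meet once in each male's home cage, supervised, for 30 to 60 minutes, over about six days. This doesn't hold in every lab, so check that reversals drop afterwards.

If they are long-term cagemates, tally wins by entry side. A clear departure from 50:50 suggests a tilted tube or uneven lighting, so correct those and alternate ends. Then check the videos. Squeezing past means the bore is too wide (about 3 cm suits most adults), while freezing or reversing before contact calls for two more training days of about ten passes each. Let the ethanol dry fully, and avoid testing within a day of a cage change.

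Look also at which pairs flip. Swaps between neighbouring ranks are common, and the top and bottom mice may already be usable.

After any fix, test daily until the order holds for four days. If another week doesn't get you there, use only consistent extremes, confirmed by a warm spot test or home cage chasing. Recheck ranks after EEG surgery, since recovery and separation can change them.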